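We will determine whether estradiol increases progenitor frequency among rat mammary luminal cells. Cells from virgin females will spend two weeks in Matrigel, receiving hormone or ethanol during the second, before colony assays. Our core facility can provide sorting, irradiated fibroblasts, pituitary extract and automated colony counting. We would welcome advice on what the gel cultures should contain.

Whatever you add to sustain the cells becomes part of the baseline. If it moves the endpoint in the treatment's direction, the ratio drifts towards one. Protein toxicity assays suffer this way when the control tag itself kills vulnerable cells, hiding their sensitivity.

The fibroblasts are my concern. They can enrich human luminal progenitors without added hormone, probably explaining why an estradiol doubling can dwindle to little more than a tenth extra. Laboratories report mixed outcomes, and rats may differ, but you risk calling an active hormone inactive.

I recommend 50,000 sorted cells alone on 50 µL of phenol red-free Matrigel, with extract for the first week only, followed by 10 nM estradiol or vehicle. Verify that vehicle cultures retain input frequency, and pilot feeders separately at equal epithelial density to see whether they blunt the gain. Judge responsiveness from Pgr, Greb1, H19 and Esr1 jointly at 24 hours, with an optional sample on treatment day seven. Although human cultures usually induce PGR, unchanged Pgr and Tff1 should not by themselves be an exclusion criterion.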